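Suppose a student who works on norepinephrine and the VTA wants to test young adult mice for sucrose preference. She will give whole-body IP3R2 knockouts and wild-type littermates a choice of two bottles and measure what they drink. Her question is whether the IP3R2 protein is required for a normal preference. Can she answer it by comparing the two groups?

Yes, she can. Trouble would arise if she used normal drinking to dismiss astrocytes. In VTA slices, norepinephrine can still drive most knockout somata to a plateau about a third as high as wild-type oscillations. Studying that signal means first confirming wild-type responses, which vary between labs, and then comparing size and shape.

But her question concerns the protein, and the protein is gone whatever calcium signals survive. She should run the ordinary comparison and state her conclusion in terms of whether the preference requires IP3R2.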